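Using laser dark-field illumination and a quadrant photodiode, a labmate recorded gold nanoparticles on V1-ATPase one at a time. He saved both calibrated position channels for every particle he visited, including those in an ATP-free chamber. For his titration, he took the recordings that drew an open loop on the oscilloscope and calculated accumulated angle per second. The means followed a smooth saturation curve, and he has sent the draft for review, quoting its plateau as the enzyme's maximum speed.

Reselect and remeasure all saved particles using two-sided power spectra of x + iy. Above drift frequencies, score forward against reverse power as sum(F − R)/sum(F + R). Start accepting at 0.15, tighten against the ATP-free recordings, and read speeds from Gaussian centers fitted to F − R.

Whatever the detector, insisting on open loops can exclude most rotors and retain slower ones, depressing the plateau without spoiling the curve or Km. Accumulated angle cannot recover the filled-in traces, since spurious center crossings lose turns. The shortfall on this instrument is unknown, so compare spectral speeds between loops and other rotors.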